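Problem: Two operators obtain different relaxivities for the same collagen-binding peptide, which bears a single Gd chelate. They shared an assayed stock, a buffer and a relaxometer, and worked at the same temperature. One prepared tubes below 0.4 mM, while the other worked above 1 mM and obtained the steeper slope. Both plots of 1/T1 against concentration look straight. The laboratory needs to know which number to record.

Most people would first pool the tubes and refit, but the strongest solutions would dominate that line. Peptide self-association can slow tumbling and perhaps double relaxivity, so both operators may have measured correctly. This explanation rests on few probes, so test yours. Prepare dilutions from 0.02 to 2 mM Gd, with repeats of the buffer and lowest levels. Subtract the buffer's 1/T1 from each tube's, then divide by that tube's Gd concentration. Record a single number only if the results are constant. If they climb, record each with its concentration.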